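Deleting the yeast adhesin gene FLO11 is meant to reveal what smooth colony shape does to gene expression. I read that it also shifts many genes, possibly through feedback, that an equally smooth mutant leaves alone. Shape gets too much credit.

Likewise, a substitution used to stop the RNA export protein Rev from binding itself also disrupts its nuclear localization, exaggerating the need for self-association. Each alteration takes away more than its label admits.

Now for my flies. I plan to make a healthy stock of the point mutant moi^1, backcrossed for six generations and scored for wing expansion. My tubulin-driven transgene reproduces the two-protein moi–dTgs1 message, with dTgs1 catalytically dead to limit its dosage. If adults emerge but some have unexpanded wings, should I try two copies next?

I too am trusting a label, although functions built on shared material can fail together. Moi is my intended loss, like roughness or self-association, and dTgs1 is the unlisted one. This allele roughly halves it, possibly by disturbing their common RNA. I would read the wings as a need for more Moi, yet a second copy supplies no active dTgs1.

Those cases call for a cleaner mutant, but I can replace what is missing. I'll use the tubulin-driven genomic fragment with both genes intact. Then I'll check dTgs1 on replicated blots of control, mutant and rescued larvae, and score every emerging adult before discarding any.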